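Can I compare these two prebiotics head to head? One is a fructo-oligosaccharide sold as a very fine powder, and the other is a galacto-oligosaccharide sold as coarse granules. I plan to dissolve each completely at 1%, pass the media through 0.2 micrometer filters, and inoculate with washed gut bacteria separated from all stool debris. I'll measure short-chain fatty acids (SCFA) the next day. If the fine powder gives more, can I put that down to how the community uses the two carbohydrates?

Yes, run the direct comparison and read it as a difference between the dissolved substrates. Once you have dissolved and filtered them, the grain size in the jar no longer exists, and your inoculum brings no debris with it.

Size needs more thought when solids remain in the culture. Even glass beads, which supply no food, give a modest SCFA increase in human stool communities after 24 hours in minimal medium with 5% glucose, with a larger increase from finer beads. Labs disagree on that result, so someone comparing insoluble grinds should test fine and coarse beads against bead-free cultures in their own setup before crediting nutrient access. Your bacteria will never meet a powder grain or a granule, so beads would have nothing to stand in for.

Match the carbohydrate concentrations on a dry weight basis, use the same donors for both products, and include a blank without added carbohydrate. Then compare SCFA within donors and go ahead without beads.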